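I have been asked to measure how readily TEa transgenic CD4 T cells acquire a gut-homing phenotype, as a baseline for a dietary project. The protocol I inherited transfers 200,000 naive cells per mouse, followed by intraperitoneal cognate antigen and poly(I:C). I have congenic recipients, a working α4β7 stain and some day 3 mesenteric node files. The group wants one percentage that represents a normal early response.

Normal responses begin with few precursors, so I need to know whether this percentage depends on my input. My instinct says that crowded cells compete for dendritic cells, divide less and give a conservative estimate. But OT-II cells go the other way: transferring 50,000–200,000 instead of 5,000 raises the nodal α4β7+ fraction on day 3. The gap closes by day 5, with no detectable change in CXCR5+ frequency or relative egress. The mechanism is unknown, and TEa cells may differ, so I must test them.

I will transfer 5,000, 50,000 and 200,000 cells, immunize identically and take mesenteric nodes on both days. Day 5 alone could falsely reassure me, and early blood will probably be too sparse at the lowest dose.

For each day, I will subtract the 5,000-cell percentage from each larger dose's percentage and attach a confidence interval. Then I will adopt the smallest input that gives enough events. If the early difference is positive, the inherited files get labeled as dose-dependent, and the baseline comes from the low-dose mice.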